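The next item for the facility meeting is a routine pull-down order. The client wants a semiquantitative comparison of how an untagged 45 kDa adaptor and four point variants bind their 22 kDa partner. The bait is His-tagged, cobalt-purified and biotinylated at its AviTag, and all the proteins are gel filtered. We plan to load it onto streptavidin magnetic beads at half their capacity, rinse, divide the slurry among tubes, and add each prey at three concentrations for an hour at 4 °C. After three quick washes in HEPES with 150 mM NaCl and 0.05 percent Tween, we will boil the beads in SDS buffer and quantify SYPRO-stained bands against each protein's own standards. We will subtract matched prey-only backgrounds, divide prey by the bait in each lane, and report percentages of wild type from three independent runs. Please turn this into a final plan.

Boiling will release streptavidin along with our proteins, so we should consider where it runs. Its monomer, at roughly 13 to 16 kDa, falls below the 22 kDa bait and far from the 45 kDa prey, and any residual oligomers will also appear in the prey-only lanes. Bait recovery may be incomplete, but identical heating should make that similar across tubes, so it should largely cancel in percentages of wild type.

Could the tubes contain different amounts of bait? Loading one batch before dividing it makes that unlikely, and the bait band corrects for bead losses. Gel filtration should have removed free biotin and most aggregates, while the rinse removes unbiotinylated bait. The untagged prey has no specific way to bind the beads, and a sticky variant will reveal itself in its own background. Separate standards take care of staining differences.

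We are least sure that the complex will survive washing, since we have no dissociation rate. A fast-dissociating variant could look weaker than it is at equilibrium, but the washes are quick and mild, and relative retention is a fair answer to a semiquantitative question. If even wild type washed off, our first gel would show it plainly, so a separate pilot would save little. At the other extreme, saturation could hide a modest defect, but three prey concentrations should let us see whether binding has plateaued.

We will run the order as proposed, loading the beads to half capacity, dividing them, and binding each prey at three concentrations for an hour at 4 °C before the three washes, boiling and SYPRO quantification. The client will receive background-subtracted, bait-normalised binding as a percentage of wild type at each concentration, with the spread across the three independent runs.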